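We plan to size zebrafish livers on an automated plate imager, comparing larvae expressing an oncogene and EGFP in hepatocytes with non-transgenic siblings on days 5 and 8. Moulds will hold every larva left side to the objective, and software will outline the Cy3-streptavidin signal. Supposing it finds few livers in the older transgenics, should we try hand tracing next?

Most people would blame orientation, but your moulds take care of that. I would ask whether the thing being detected survives the perturbation, since altered cells can lose their identifying marks and drop from view. Some brain immune cells, for unknown reasons, lose much of their standard sorting marker after developmental deletion of an actin regulator.

Your oncogene might likewise reduce the biotin that streptavidin detects, making surviving liver seem gone. Hand tracing couldn't recover it.

Staining can disappear in the affected group alone, as it does between days 5 and 7 with hepatocyte UHRF1 overexpression. To find out whether your line does this, preserve EGFP and look for green livers without Cy3 beside normally stained siblings. If you find them, compare both outlines at an age when transgenics still show both labels. Given close agreement, have the software use EGFP for transgenics and streptavidin for siblings.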